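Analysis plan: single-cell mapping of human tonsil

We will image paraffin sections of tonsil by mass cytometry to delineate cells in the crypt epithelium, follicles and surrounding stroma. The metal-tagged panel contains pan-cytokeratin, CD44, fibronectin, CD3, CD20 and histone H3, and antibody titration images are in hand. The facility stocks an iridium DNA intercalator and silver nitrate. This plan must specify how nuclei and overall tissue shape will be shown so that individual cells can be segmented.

We will use iridium without silver and construct the tissue outline from antibody channels. Silver nitrate applied after the intercalator can form flakes of both metals after only five minutes at 10 µM. Despite the separate masses, both images then contain false signal, which can mimic nuclei and make silver and iridium correlate across cells. Removing silver from the dataset would not restore the nuclear image.

For staining, slides will be washed twice in Tris-buffered saline (TBS) once antibody incubation ends. Intercalator will be applied for ten minutes, followed by a single five-minute TBS wash. Slides will be dipped briefly in doubly distilled water and dried at room temperature overnight.

For the outline, pan-cytokeratin, CD44 and fibronectin will each be normalized as (x − L)/(H − L), where x is pixel intensity and L and H are the channel's 0.5th and 99.5th percentiles. Negative values will become zero and values above one will become one. Channels that stain well will be averaged, and CD20 will be included if follicles are poorly covered. The segmentation software will receive this composite and the iridium image.

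For quality control, we will examine overlays for shared flakes and compute Pearson correlations between per-cell mean intensities. Iridium is expected to follow histone H3. No unexpected correlation will be given a biological interpretation until its source has been located in the images.

Any amendment introducing silver will require testing first, since the incompatibility rests on practical observation and its extent and cause remain uncertain. Neither chloride removal nor greater dilution has been shown to prevent it. Spare sections would receive iridium alone, silver alone or both, with a water wash before silver and a starting concentration near 10 µM. Approval would require an absence of flakes and an intact nuclear pattern, however clear the silver outline appeared.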